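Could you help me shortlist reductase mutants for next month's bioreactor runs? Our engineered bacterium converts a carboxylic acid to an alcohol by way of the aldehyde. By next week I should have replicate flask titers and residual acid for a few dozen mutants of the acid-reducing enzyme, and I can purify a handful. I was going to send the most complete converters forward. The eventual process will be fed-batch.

Make room for one slow mutant, because flask conversion can point away from the better producer. In Corynebacterium glutamicum making 1,5-pentanediol, MAP1040 M296E retains about a tenth of the wild-type reductase's efficiency and leaves acid in flasks. In batch fermentation it uses up the acid, supports double the cell density and makes about half again as much product.

Why would a worse catalyst do that? My best guess is that it makes toxic aldehyde no faster than the cell can remove it, with a lighter demand for ATP and NADPH as my second choice. Will your strain benefit too? I think the chance is good enough to justify one small comparison.

1. Keep mutants whose flask titers are at least within scatter of wild type. Leftover acid should not disqualify them.

2. Purify several and compare kcat/Km to find a slow one. Monitor NADPH oxidation at 340 nm and 30 °C, using 50–100 µg enzyme in 1 mL of 100 mM HEPES (pH 7.5), 10 mM MgCl2, 0.5 mM ATP and 0.1 mM NADPH. Vary your acid over 5–200 mM, as solubility allows.

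3. Give top priority to duplicate batch fermentations of that mutant, wild type, and wild type on a weaker promoter. Measure alcohol, acid, biomass and chemically trapped aldehyde at intervals.

4. If both low-activity strains win, try further candidates at high, middle and low activity. If neither beats wild type, prefer the faster enzyme and look at aldehyde reduction instead.

5. Repeat with the winner under feeding. In the pentanediol pathway, M296E paired with the aldehyde reductase YqhD still stalls and piles up acid in fed-batch. Exchanging YqhD for GOX1801 clears the acid and approximately doubles titer there, so examine your own downstream enzyme if you see such a stall.

Book the six vessels for step 3 now, and leave the others unassigned until you have those results.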